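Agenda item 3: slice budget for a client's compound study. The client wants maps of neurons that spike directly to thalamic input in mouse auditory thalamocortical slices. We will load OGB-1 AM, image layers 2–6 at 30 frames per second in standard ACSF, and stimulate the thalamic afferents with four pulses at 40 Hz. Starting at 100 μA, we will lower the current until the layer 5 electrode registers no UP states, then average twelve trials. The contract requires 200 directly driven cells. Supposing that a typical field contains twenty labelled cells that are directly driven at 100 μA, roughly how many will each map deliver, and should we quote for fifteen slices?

Fifteen slices at twenty cells each would give 300, so with one map per slice I need to keep two thirds of those cells to reach 200. But the twenty are defined at 100 μA, and I will be mapping at whatever current abolishes UP states. I need to know what could make those cells look silent there.

Poor detection is one candidate. Single spikes give small OGB-1 transients, but they last long enough for 30 frames per second, and twelve trials should reveal reliable responders. Severed thalamic fibres would also empty a map, but the stated twenty already presupposes a connected slice. Depression at 40 Hz weakens the later pulses, though it does so at 100 μA as well.

What I cannot dismiss is that the cells really stop firing. Lower current recruits fewer thalamic axons, and a cortical neuron generally needs several converging inputs to reach threshold. Directly driven spikes are also what ignite UP states. In turning the current down until the network never ignites, I am therefore removing the very activity I want to count. Cells left with subthreshold input will be essentially invisible, and occasional spikes will be diluted by averaging.

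Could there be a comfortable window in which most direct spiking survives? Fast-spiking interneurons and a few strongly innervated excitatory cells may persist. However, a 40 Hz train is an effective network trigger, and standard ACSF does nothing special to suppress recurrent excitation. I would expect to go well below 100 μA, losing cells steeply. Keeping a tenth to a quarter seems more plausible than keeping two thirds.

I would expect roughly three cells per map, with some maps empty, so fifteen slices would deliver about 45. I would not quote for fifteen, and would budget about seventy for this protocol. The exact yield is a rough judgement, but I am fairly confident it will fall well below the thirteen or fourteen per slice needed.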